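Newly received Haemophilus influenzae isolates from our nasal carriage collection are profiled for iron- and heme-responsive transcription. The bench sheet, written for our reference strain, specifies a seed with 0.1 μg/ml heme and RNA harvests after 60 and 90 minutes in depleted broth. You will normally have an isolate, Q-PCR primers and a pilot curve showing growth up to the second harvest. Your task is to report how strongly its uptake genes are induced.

Keep counting after the last harvest, and if viability reproducibly dips, correct the seed before trusting any earlier RNA. Even samples taken at peak counts can be too inconsistent for Q-PCR.

1. Seed for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme levels, including 0.1 and 2 μg/ml, because tolerance differs among isolates.
2. Wash once in phosphate-buffered saline with 0.1% gelatin to limit carryover. Start depletion at about 2 × 10⁷ CFU/ml in heme-free broth with NAD and 150 μM deferoxamine.
3. Count half-hourly to 150 minutes, because plates probably reveal heme shortage late. Even a slight repeatable loss calls both harvests into question.
4. Compare total RNA and transcript yields between independent cultures at both harvests, because counts cannot predict their scatter.
5. Verify regulation against gyrA. Expect hitA, tbp1 and hxuC to rise, then fall when iron and heme return, with ompP2 unchanged.
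6. Use the lowest seed level passing every check, since extra heme softens starvation. Sensitive isolates may need about 2 μg/ml, but confirm this for each.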